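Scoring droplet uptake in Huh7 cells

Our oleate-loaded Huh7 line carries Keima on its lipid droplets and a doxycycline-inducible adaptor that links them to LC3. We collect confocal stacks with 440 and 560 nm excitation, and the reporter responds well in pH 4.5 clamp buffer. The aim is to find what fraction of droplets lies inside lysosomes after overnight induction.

Lipid loading can weaken lysosomal acidification, so Keima may undercount most in induced cells. The clamp cannot reveal this because it imposes the acidity. Evidence comes mainly from tethered cell lines, so validate these steps locally.

1. Include an expression-matched adaptor that cannot bind LC3, because droplet targeting can itself increase storage.
2. Segment on summed channels and calculate background-corrected I560/I440. Fix one cutoff at the 99th percentile of neutralized droplets to retain small shifts.
3. Most importantly, score three-dimensional enclosure in every condition using spectrally separate lipid stain and tagged LAMP1. Unlike LysoTracker, enclosure does not depend on pH.
4. For each condition, measure the fractions above the cutoff among enclosed droplets (s), free droplets (b) and all droplets (p). The lysosomal fraction is (p − b)/(s − b), which corrects for missed droplets. If s approaches b, use enclosure counts. If s is always high, thresholding suffices.
5. Measure surface LAMP1 without permeabilization, plus triglyceride in cells and serum-free medium after about six hours. Exocytosis removes cargo, making images understate cumulative delivery.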